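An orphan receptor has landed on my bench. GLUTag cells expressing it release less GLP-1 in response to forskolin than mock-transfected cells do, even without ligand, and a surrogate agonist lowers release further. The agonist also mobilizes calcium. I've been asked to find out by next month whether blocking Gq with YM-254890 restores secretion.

Could I even see a rescue? YM itself depresses forskolin/IBMX-stimulated secretion in this line, down to 100 nM, so forskolin alone is suspect as well. Any recovery might be cancelled out. My starting stimulus should be the protein kinase C activator PMA at 300 nM, whose response YM spares.

The catch is that constitutive inhibition can disappear under PMA, and agonist inhibition may be small. I'll pilot both. Whatever goes missing gets tried with 50 mM KCl, a less proven option. Anything visible only under cAMP stimulation will need genetic backing.

Calcium flux will tell me the minimum YM dose for near-full blockade after 30 minutes, with 15 mM KCl responses as my specificity check. Then I'll measure unstimulated, stimulated and stimulated-plus-agonist release in mock and receptor cells, with and without YM, checking first that the stimulus is spared in mock cells.

My readout within each pretreatment is 100 × (stimulated with agonist / stimulated without − 1). If YM repeatedly pulls that toward zero, and the raw values agree, Gq contributes.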